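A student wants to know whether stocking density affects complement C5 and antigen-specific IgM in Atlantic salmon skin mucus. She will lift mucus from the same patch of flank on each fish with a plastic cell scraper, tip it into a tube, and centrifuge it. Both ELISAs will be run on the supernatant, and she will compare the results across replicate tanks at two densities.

Absorbents can lower one protein's reading while sparing another's.

**1. When does that matter?**
It matters when mucus contacts a wipe, swab or pad. In salmon mucus, medical wipes lower C5, gauze lowers specific IgM, and cotton lowers both, so materials need checking for each target against an absorbent-free control.

**2. Does she need that check?**
No. Her mucus goes from scraper to tube without touching an absorbent.

**3. How should she proceed?**
She should assay both proteins from the same supernatant against standard or reference curves, and compare densities as planned.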